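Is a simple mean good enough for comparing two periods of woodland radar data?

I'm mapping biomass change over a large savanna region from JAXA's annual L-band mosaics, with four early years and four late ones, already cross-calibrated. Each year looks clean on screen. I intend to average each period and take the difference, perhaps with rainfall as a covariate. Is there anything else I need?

Yes, you need unequal weights. Clean-looking mosaics often reveal stripes once subtracted: a wet late pass looks like growth, and a wet early pass looks like loss. A mean keeps part of that error. Your covariate may not help much either, since the stripes can track wetness only weakly, probably in part because JAXA has already adjusted them.

To get the weights, aggregate to a hectare and compare every early year with every late year, as percent change in linear power per year. Take a window at least three or four paths wide and group each comparison's pixels by days elapsed. For every group, compute Q1, Q3 and the proportion of wooded pixels above the median change across comparisons. A group in the top or bottom tenth on any of these gets flagged.

Shift the window by a third and repeat, rejecting areas flagged more than half the time. A year's weight at a pixel is how many of its comparisons survive, from zero to four.

This won't catch a bias shared by an entire period, so inspect stable sites too.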